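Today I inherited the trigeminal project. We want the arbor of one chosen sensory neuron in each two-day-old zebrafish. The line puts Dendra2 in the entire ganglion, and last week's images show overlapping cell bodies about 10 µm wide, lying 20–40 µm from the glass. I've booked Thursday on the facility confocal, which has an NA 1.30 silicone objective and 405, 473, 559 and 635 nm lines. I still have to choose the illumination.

Because the bodies overlap, a 405 nm cone would give me several red arbors. Primed conversion should restrict the color change to a slab about 4–8 µm thick, which fits inside one neuron, without any added optics. The essentials are the NA 1.30 objective, the quickest scan, and simultaneous blue and red light at about 1:500. I'll start with 3 µW of 473 nm and 1.5 mW of 635 nm at the sample, scanning the soma's middle in short bouts. The slab estimate is gel-based, so a z-stack must confirm that the neighbors stayed green.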